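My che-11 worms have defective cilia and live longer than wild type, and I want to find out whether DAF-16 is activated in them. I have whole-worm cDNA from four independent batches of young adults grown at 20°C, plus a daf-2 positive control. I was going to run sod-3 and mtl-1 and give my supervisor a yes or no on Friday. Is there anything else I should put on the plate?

Add genes that DAF-16 represses, because your pair cannot support a no. In young adults of another cilia mutant, daf-10, both stay near normal although longevity largely depends on daf-16. The signal is mostly repressed targets falling two- to fivefold.

Run dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Include sodh-1 as a tentative induced marker, and keep your pair for comparison with daf-2. Normalize to several references and average −ΔΔCt separately for each direction. A coordinated drop fits activation even with flat induced reporters.

Several of these genes also respond to bacteria or DAF-12. Keep them, match the food, and settle the cause with crosses. Compare daf-16; che-11 with the daf-16 null, and che-11; daf-12 with the daf-12 null. DAF-16 dependence requires a smaller che-11 effect without daf-16 and a significant interaction in a two-way ANOVA on ΔCt.

Friday's answer will be provisional. These markers rest mainly on one daf-10 allele, and fewer than half may carry over. If they are flat, profile genome-wide and test raised and lowered genes separately against DAF-16 target lists.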